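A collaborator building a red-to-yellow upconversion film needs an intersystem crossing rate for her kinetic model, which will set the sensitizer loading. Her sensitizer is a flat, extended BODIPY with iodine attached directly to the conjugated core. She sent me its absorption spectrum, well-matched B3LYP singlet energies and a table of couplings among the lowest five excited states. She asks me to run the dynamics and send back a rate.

In dyes like this, the low ππ* states share spin–orbit couplings of just a few cm⁻¹, while their couplings to high iodine lone-pair nπ* states can approach or exceed 1,000. Her table probably stops below the important partners. Simply adding B3LYP roots won't do, because that functional can set these charge-transfer states over 1 eV too low. With mixing proportional to roughly (coupling/gap)², the error could carry through my rate into her loading.

First I need an ADC(2) reference, beginning at ten roots per spin and growing until it contains every iodine's nπ* states and the lowest πσ* and nσ* states of the C–I bonds. Using the same basis and pseudopotential, I'll screen functionals, including some near 50% exact exchange, and identify states by their orbitals. Only those placing the iodine states reasonably qualify, even if their absorption energy is worse. I'll check relaxed and bent geometries, then propagate with the strong partners included.

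Good placement hasn't been shown to guarantee good rates. I'll try a second qualifying functional and ask her whether the difference changes the loading.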